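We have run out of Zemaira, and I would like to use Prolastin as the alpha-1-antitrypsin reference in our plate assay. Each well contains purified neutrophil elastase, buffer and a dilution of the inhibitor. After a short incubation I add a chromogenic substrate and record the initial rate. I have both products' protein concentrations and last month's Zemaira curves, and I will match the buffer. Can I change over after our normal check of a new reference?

Yes. This substitution causes trouble when filtrates from antitrypsin-treated blood cells are used to suppress LPS-induced IL-1β. That activity follows free Cys232, favoring Zemaira, purified with a reducing step, over thiol-poor Prolastin, in reverse of the ATP-triggered ranking. There you would measure thiols first.

Your wells measure direct elastase inhibition, which depends on the reactive center loop and does not require free Cys232. Titrate Prolastin against fixed elastase, include enzyme-only and substrate-only wells, and plot residual activity against inhibitor concentration. Adopt it if it meets your usual acceptance limits.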